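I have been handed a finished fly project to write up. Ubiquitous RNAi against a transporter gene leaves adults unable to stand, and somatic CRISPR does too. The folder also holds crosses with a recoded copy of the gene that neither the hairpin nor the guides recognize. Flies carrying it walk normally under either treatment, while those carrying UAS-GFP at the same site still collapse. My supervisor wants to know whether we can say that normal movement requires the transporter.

Ordinarily one would cite the agreement between the methods, which is weak evidence because unrelated side effects can each cripple a fly. With only that, I would need germline nulls, followed by knockdown in those nulls if they looked normal. But the recoded gene restores walking with either reagent present, and the GFP control excludes simple GAL4 dilution. Off-target damage would have survived that rescue. I will therefore write that normal movement requires the transporter under these conditions, show the rescue beside each treatment, and send the draft on.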